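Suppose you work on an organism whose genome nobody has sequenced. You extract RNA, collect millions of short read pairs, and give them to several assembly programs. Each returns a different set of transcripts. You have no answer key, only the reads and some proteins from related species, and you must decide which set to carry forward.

Usually, people trust one read-based score, and in doing so they largely choose the winner beforehand. RSEM-EVAL likes completeness, and its size penalty lets plenty of duplicates and misassemblies through. TransRate likes tidy, correct contigs, even when genes lie in pieces. Their rankings can be almost opposite. Not every lab sees this, so run both and look. Then ask two separate questions. How many known proteins does a single contig nearly span? How many BUSCOs are duplicated? For routine expression work, secure full-length recovery first, then prefer less redundancy.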